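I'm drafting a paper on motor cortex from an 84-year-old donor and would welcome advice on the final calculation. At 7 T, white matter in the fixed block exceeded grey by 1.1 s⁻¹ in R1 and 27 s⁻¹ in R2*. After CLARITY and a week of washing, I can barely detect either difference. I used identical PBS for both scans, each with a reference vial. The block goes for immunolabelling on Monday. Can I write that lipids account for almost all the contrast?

That claim is premature, and I would delay the labelling. Identical PBS does not ensure identical water content. Your block may now occupy two or three times its former volume, spreading out the proteins that could still distinguish the tissues.

First, measure grey and white volumes in both existing scans. Next, equilibrate the block in 47.5% 2,2′-thiodiethanol (TDE), waiting for stable rates and volumes close to the originals. Image it beside a vial of that solution. Then publish 1 − C(after)/C(baseline) for both PBS and TDE, using your 1.1 and 27 s⁻¹ as the baseline differences C.

Expect some contrast to return, though support for this is only qualitative. As an unvalidated check, calculate (tissue rate − vial rate) × (volume/baseline volume) for each tissue and recompute the differences. Agreement between media favours dilution, while disagreement points to solvent effects or a poor model.

Call your numbers contrast lost on clearing. Iron washout, retained white matter lipid and TDE's own signal can all affect them, so examine adjacent tissue and your decay curves.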